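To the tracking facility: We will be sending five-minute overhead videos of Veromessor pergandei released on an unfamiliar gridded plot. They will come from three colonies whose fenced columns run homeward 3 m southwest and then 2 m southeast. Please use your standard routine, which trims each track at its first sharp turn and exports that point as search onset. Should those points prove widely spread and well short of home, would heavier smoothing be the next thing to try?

Thanks for including the layout, because the dogleg affects what our routine means. It detects changes of direction without knowing their purpose. When a subject has learned one heading followed by another, the handover between them sets off the detector just as searching does.

For your ants, we could be exporting the change from southwest to southeast and trimming away the rest of the homeward run. You would get onsets one segment early and infer poor knowledge of the nest's position. Smoothing won't help if the turns are real.

We'd try the untrimmed tracks instead. This species can take up its next leg away from all pheromone and familiar scenery, often after only 40–80% of the distance to the bend, so direction is the evidence to use.

We'll cut at turns greater than 60° that last at least 20 cm, then give each successive segment a Rayleigh test across ants. For directed segments, we'll compare the mean heading's 95% confidence interval with the bearings of both legs, the bend, the nest and the release point. Please send the lane widths, so that each leg gets a tolerance of ±arctan(half-width/length). We will report a southeast match as supporting retracing, an unmatched direction as unexplained, and uniform headings as consistent with search.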